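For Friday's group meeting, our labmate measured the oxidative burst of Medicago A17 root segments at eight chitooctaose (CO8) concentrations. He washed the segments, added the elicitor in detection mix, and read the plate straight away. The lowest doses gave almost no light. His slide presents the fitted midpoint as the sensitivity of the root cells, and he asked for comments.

The slide assumes that the dose held steady, but these roots' chitinases can remove roughly half the CO8 in 10 minutes. Washing does not stop fresh secretion. He should rerun the series after 30 minutes in 1 mM acetazolamide, with the same concentration in the elicitor mix to slow cleavage throughout exposure. He can expect a stronger burst, though any midpoint shift must be measured. He should show a matched solvent series too, and label the protected EC50 as apparent, since some CO8 is still lost.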